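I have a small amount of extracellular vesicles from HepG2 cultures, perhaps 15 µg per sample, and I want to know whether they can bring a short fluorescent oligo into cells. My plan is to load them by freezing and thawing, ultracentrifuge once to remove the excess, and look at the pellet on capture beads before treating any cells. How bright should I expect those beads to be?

I should expect them to be almost dark. At this scale, one ultracentrifugation after loading takes away nearly all the oligo signal on the beads. I would be tempted to write "loading failed", even though the signal was there before the spin. Perhaps too few vesicles come back, or perhaps the oligo is only loosely attached and lets go.

What do I actually need? My question is whether vesicles improve uptake, and I can answer that with free oligo still present, provided I account for it. Untreated cells won't do that job, because free oligo can contribute fluorescence too. I need wells given oligo alone at exactly the same final concentration. If I put 1 nmol into a final 250 µL, that means 4 µM in both sets of wells.

The gain may be small, so the match matters. I'll drop the spin after loading, add the whole mixture to the cells, and wash and fix them after 4 or 8 hours. Then I'll compare the two sets by flow cytometry.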